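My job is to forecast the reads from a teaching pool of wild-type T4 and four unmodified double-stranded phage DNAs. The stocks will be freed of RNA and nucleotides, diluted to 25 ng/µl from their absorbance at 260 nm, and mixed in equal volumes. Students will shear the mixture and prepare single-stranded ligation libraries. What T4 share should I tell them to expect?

One member is chemically unusual, and a selective assay can undercount a form unlike its standard. Qubit apparently does this to T4's glucosylated, hydroxymethylated DNA by about threefold, which would turn a nominal 20% into over 40% of reads.

For that to happen, though, a dye reading has to set the amounts. Ours come from absorbance on clean stocks, which is the appropriate measurement for this DNA, so I have no hidden surplus to correct. I needn't predict a collapse either, since severe loss comes with multiple displacement amplification and we are using ligation.

I'll leave the plan alone and forecast from the nominal masses: each is a fifth of the input, but T4 may well get only a tenth of the reads, or somewhat less, because ligation seems to recover it less efficiently than ordinary DNA.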